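Dear colleague,

The dye thioflavin T is meant to report amyloid fibrils by glowing when it binds them. Yet amyloid-beta mixed with a non-ionic amphipol polymer can form plenty of fibrils while the dye hardly responds, possibly because polymer fills its binding grooves. Without electron microscopy, you might announce an inhibitor.

Something similar troubles people who test proteins against lipids spotted on a membrane. Coating the membrane with blocking protein first can erase real binding, possibly by burying the small lipid heads. Adding blocker and test protein together helps. In each case, something we added seems to stand between probe and target.

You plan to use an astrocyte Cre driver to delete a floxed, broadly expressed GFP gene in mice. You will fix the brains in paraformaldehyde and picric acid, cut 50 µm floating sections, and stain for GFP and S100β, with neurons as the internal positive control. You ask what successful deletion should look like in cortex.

Your evidence will be a missing signal, collected after a chemical treatment. Whenever a treatment can obstruct a probe, lost access resembles lost target. Your fixative is the counterpart of the polymer and the blocker, and it probably conceals some GFP from the antibody. So expect bright neurons and dim astrocytes, but be prepared to see that without Cre as well. You would then overestimate deletion.

Astrocytes containing GFP can stain weakly in fixed brain, and the neurons cannot vouch for them. Since fixation has to precede staining, you must try to uncover the sites afterwards. Before blocking, heat sections in 0.1 M Tris (pH 8.0) with 50 mM glycine for 15 minutes at 80°C, and leave adjacent ones unheated. Include Cre-negative littermates, and set thresholds from identically treated GFP-free tissue. Credit Cre only if astrocytes stay dark after heating while those of the littermates stain clearly.

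With best wishes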